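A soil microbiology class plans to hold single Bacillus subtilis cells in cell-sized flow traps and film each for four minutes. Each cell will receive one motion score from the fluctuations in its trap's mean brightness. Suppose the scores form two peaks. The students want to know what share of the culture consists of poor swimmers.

**Does the lower peak give that share?**

Not necessarily. Trapped E. coli and Salmonella alternate between vigorous and weak motion, so good swimmers filmed during lulls score low. Check whether Bacillus does likewise.

**How do you check?**

Slide a 5-second window along each low scorer's occupied stretch. Plot the standard deviation of brightness in each window divided by the empty trap's. If many cells reach the high level, the peak overcounts poor swimmers.

**What should the class report?**

Give time spent slow and the share of cells that stay slow separately, with the recording length.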